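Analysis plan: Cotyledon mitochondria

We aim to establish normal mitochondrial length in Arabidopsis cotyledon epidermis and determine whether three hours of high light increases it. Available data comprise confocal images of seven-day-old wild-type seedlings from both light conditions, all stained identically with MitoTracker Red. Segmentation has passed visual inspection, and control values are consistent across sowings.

Normal length will be estimated from additional, unstained seedlings stably expressing matrix-targeted GFP, matched to the controls for age, cell layer and light history. We will average the seedling medians and give a confidence interval across seedlings.

The stained controls cannot supply this baseline, however reproducible they are, because MitoTracker Red can make mitochondria appear larger and more elongated in every sowing. Evidence is too sparse to justify a standard correction.

The existing images will be used to detect a strong light response, whose magnitude we will confirm in unstained reporter seedlings.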